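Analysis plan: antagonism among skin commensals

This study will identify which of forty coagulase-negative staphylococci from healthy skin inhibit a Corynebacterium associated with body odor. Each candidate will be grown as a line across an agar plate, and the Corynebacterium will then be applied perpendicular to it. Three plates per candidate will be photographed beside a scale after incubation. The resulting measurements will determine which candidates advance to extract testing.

Every indicator streak will be scored over its full length against producer-free controls of the same medium and age. The adjacent gap alone is insufficient, because growth beside a producer can coexist with inhibition at a distance. Evidence for that pattern is limited to Streptomyces with Klebsiella, so its occurrence here will be checked directly.

Streaks will be swabbed uniformly from a 0.5 McFarland suspension, with both ends marked. Runs with uneven controls will be repeated. Segments will be graded as normal, impaired or absent growth, with impairment defined as thinning beyond the variation among controls. Segment length will equal end distance minus start distance, measured from the producer's edge. Complete and partial inhibition will be totaled separately.

Streaks growing better near the producer than farther away will be flagged, and the nearby growth described as confluent or as isolated colonies. These candidates will be retained and retested with fresh inoculum applied in the opposite direction. Recurrence at a similar distance will support inhibition, without establishing mechanism or potency. A candidate will be classed as inactive under these conditions only if no segment differs from the controls.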